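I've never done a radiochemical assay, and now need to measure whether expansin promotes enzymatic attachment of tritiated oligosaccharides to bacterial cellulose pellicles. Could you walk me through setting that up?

See your radiation safety officer first for training, waste arrangements and wipe testing, since Geiger counters miss tritium. Then rehearse without label.

Wash pellicles in 0.1 M NaOH at 80 °C for an hour, rinse to neutrality and punch equal discs, keeping them wet. Give each 100 µL of 50 mM succinate containing a cellulose-active transglucanase such as HTG, about 1 kBq of oligosaccharide and 0.1% BSA to exclude carrier effects. Compare quadruplicates with and without 100 µg/mL expansin, including boiled-enzyme and expansin-only blanks.

Run this at pH 4.5, 5.5, 6.0 and 6.8, checked in unlabelled mixtures, because stimulation can vanish at HTG's optimum of 5.5. Bacterial expansin tends to help most near 4.5, but your proteins and pellicles may differ.

After 1, 4 and 24 hours at room temperature, stop with formic acid. Wash until blanks level off, collecting washes as radioactive waste. Pellicles absorb tritium's weak emissions, so digest them with cellulase before scintillation counting. Subtract blanks and compare rates over the linear range at each pH.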